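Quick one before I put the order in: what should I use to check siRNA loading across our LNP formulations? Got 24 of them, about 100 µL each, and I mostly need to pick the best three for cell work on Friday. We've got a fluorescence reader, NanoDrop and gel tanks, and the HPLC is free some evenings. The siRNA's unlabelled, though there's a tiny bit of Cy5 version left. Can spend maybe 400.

Order a RiboGreen RNA assay and run it with and without Triton X-100. It works on unlabelled siRNA, needs only a few microlitres, and will cover all 24 in an afternoon. It should roughly fit your budget, but check the price and delivery date, and add black 96-well plates if needed.

Dilute each formulation to about 0.5 to 1 µg/mL total siRNA, in TE alone for free RNA and in TE with 0.5 to 1% Triton for total RNA. Plate 100 µL in duplicate, warm for 10 minutes at 37°C, let it cool, then add 100 µL of 1:200 dye and read at about 485/528 nm. Make standards from your own siRNA in both buffers, since the kit's RNA and the detergent both change the response. You'll need two plates.

Encapsulation is total minus free, divided by total, and above 80 to 90% is good. Rank on encapsulated concentration too, because a high percentage can hide poor recovery, and use that concentration to match Friday's doses.

If the dye won't arrive in time, run each with and without Triton on a 2% agarose gel with a sensitive stain for a rough ranking. Save the Cy5 siRNA for uptake experiments.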